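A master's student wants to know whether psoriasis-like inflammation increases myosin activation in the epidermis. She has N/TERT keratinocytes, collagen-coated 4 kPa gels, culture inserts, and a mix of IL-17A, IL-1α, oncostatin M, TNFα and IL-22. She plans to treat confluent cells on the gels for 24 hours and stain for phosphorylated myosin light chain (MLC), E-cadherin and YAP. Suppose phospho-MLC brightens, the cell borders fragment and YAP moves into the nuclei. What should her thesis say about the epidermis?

**1. What would most people try first, and does it work?**

Most would take the result on gels as the answer, since a soft substrate seems close to skin. That gives the wrong direction. At 24 hours, these cytokines raise MLC phosphorylation in keratinocyte monolayers but lower it in reconstructed human epidermis. Monolayers show the rise on gels from 0.5 to 50 kPa, so choosing 4 kPa does not help.

**2. Don't the fragmented borders and nuclear YAP confirm that myosin is more active?**

They do not. Both also appear in reconstructed epidermis, where phospho-MLC falls, and in monolayers both occur even while myosin is inhibited. Her monolayers are a good guide to the direction of the junction and YAP responses, but neither response tells her what myosin is doing.

**3. How should she answer her question?**

She should measure phospho-MLC in stratified tissue, allowing about two weeks plus sectioning.

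- Seed 250,000 keratinocytes per insert in 0.5 mL growth medium. Switch to 3D barrier medium after three days, airlift 24 hours later, and culture for 10 days.
- Add the five cytokines at 10 ng/mL each for 24 hours, leaving control inserts untreated.
- Fix overnight in 4% formaldehyde and cut 5 μm paraffin sections. Retrieve antigen in 10 mM citrate, pH 6.0, at 95°C for 30 minutes.
- Stain for mono- and diphosphorylated MLC and quantify background-subtracted intensity per field, which is only a proxy for force.
- Score the YAP nucleus-to-cytoplasm ratio separately, and examine junction proteins in parallel cultures at 48 hours.

She should expect diphosphorylated MLC to outline cell borders in the controls and to fade with treatment, as it does in psoriatic skin. Her thesis should describe the rise on gels as a monolayer response and take its conclusion about epidermal myosin from the sections.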